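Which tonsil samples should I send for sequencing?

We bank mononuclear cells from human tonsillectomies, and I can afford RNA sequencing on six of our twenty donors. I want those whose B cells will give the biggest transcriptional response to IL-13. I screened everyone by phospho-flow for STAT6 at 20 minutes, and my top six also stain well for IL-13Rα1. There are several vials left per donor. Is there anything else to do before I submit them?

What catches my eye is that you are choosing between donors on a 20-minute signal when you care about transcription much later. People differ in their expression of IL-13Rα1-LOR1a, a version of the receptor missing part of its cytoplasmic tail. It gets STAT6 phosphorylated, but is poor at switching on many target genes and works against the intact receptor. Your six could include donors rich in it. Your surface stain counts both versions, and cleaner phospho-flow is unlikely to help.

Rescreen all twenty using CD23:

1. Enrich untouched B cells from thawed samples by negative selection.
2. Try a dose range on a handful of donors, reading at one and two days. Should positivity approach 100%, use less cytokine or switch to median CD23 fluorescence with background subtracted.
3. Give every donor paired wells, one with IL-13 and one without. A sensible starting point is 20 ng/mL for about 24 hours.
4. Harvest the pair together and stain with a viability dye, anti-CD19 and anti-CD23.
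5. **Choose donors by the gain in percent CD23-positive live B cells over their own untreated well.** Don't subtract a reading taken at isolation, since that starting expression is highly variable and fades during incubation.
6. Run pSTAT6 at 30 minutes on spare cells from the same thaw, and graph it against the gain. High phosphorylation with no gain points to a block downstream. If neither moves, check sample quality.
7. Repeat your best and worst donors with new vials.

Save RNA when you stain for CD23. You can then follow up mismatches with RT-qPCR specific to each receptor transcript. Earlier RNA is less informative, as the balance changes in culture. Also, don't substitute germline IgE transcripts for CD23, because IL-13 alone may not induce them in primary B cells.

The evidence behind this comes from few donors, and I wouldn't assume the effect is the same size in tonsil as in blood. Your graph will show how much it matters in your bank.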